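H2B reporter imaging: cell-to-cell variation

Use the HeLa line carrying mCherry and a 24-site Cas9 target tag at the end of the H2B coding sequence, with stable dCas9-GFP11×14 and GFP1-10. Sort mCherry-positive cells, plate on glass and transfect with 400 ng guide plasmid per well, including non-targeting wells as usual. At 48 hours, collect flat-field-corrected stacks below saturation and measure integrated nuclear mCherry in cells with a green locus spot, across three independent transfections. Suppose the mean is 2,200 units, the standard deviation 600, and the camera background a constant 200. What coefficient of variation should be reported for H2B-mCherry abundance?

Report a coefficient of variation of 30%. The constant camera background raises the mean without changing the standard deviation, so the calculation is 600/(2,200 − 200) = 0.30. Leaving the background in would understate it as 27%.

Bound dCas9 might impede transcription, but a proportional reduction across cells would scale the mean and standard deviation together. Only strong, uneven repression would matter: even an independent 10% variation from labelling would contribute only about two percentage points. H2B is also long-lived, which buffers changes in transcription, and substantial repression would be evident against the non-targeting wells already included. Record 30% as the background-corrected variation in nuclear H2B-mCherry among spot-positive cells.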